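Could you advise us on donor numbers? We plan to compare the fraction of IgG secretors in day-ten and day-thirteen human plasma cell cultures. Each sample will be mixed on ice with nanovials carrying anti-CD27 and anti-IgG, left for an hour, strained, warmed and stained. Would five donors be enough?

Before we estimate that, notice that your cells share liquid with every detector while you load them. A durable mark can be found where its source is absent, and still be counted as that source. In cultured inner ears, for instance, a hair bundle can remain after cisplatin has destroyed the cell body, inflating survival counts.

Your durable mark is captured IgG. Plasma cells release some even on ice, and it sticks to other cells' nanovials. Both fractions will be inflated, perhaps unequally, and extra donors won't remove that bias.

Please add unconjugated anti-IgG to the chilled cells at about 25 µg/mL before they meet the nanovials. After loading, rinse twice with cold buffer on a 20 µm strainer, since leftover blocker would compete for real signal. Then allow only about 30 minutes at 37 °C, because longer capture compresses differences between secretors. Pilot this on a few donors, and we'll size the experiment from the variation in their paired differences.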